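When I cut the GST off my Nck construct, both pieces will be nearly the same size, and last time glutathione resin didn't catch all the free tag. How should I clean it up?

I'd cleave on the resin, then remove any remaining GST by anion exchange. Free tag usually escapes because leftover glutathione competes for binding, or because the resin is overloaded or run too fast.

1. Bind the fusion, wash well, and equilibrate in 50 mM Tris pH 7.5, 150 mM NaCl and 1 mM DTT.
2. Cleave overnight at 4 °C, using roughly 1:50 protease to fusion by mass for 3C or TEV. For thrombin, start at 10 units per mg and omit DTT.
3. Collect the released Nck and mix it with fresh glutathione resin for 30 to 60 minutes, since GST binds slowly.
4. If tag remains, dilute to about 50 mM NaCl at pH 8, load a Q column, and run a gradient to 500 mM over 20 column volumes. Check your construct's predicted pI first, as a basic fragment will suit cation exchange better.

If you prefer cleaving in solution, desalt or dialyse thoroughly before the fresh resin. Gel filtration is also worth trying, because GST is a dimer of about 52 kDa and may resolve from your fragment on Superdex 75, although flexible Nck constructs can elute early.

Follow the cleanup with an anti-GST blot, since Coomassie may not distinguish the two pieces.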